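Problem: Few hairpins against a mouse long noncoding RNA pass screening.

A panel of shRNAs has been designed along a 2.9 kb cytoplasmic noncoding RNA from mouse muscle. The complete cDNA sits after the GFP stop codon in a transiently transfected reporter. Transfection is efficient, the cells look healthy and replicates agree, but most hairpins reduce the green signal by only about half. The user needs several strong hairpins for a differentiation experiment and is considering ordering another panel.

Likely cause: The reporter may be understating knockdown. With inserts of 1.5–3 kb, good hairpins can fall below the cutoff, and those targeting far from the GFP junction tend to fare worse. Continued translation after distant cleavage and altered folding are possible reasons. A new panel would face the same bias, so reject nothing on these readings alone.

Remedy: Retest the existing panel on several short reporters.

1. Locate every target site and divide the targeted regions into native pieces of about 400–650 bp. This is the essential change.
2. Set boundaries so that sites lie near GFP but retain a few dozen bases on either side. Include a common site in adjoining pieces where you can.
3. Insert each piece separately, in the sense direction, immediately after the GFP stop codon of the same vector.
4. Deliver each hairpin with its corresponding reporter and an untargeted red reporter. Run empty-vector and non-targeting controls for every piece, because starting brightness can vary.
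5. Perform flow cytometry at 48 hours. For each colour, the index is the percentage of positive cells times their geometric mean fluorescence.
6. Compute percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)]. G and R are the green and red indices, and G₀ and R₀ belong to that piece's empty-vector control.
7. Advance hairpins exceeding about 75% with R/R₀ near one. A shifted red signal suggests a nonspecific effect.

Verification: Graph knockdown against distance from the junction and compare results for shared sites. If remote sites still lag or pieces conflict, retest those sites closer to GFP. Do not rank hairpins on differences smaller than the discrepancy between pieces.

Limits: Truly inactive hairpins are unlikely to improve. The recommended length has little evidence behind it and may not be optimal for noncoding RNA. Because pieces can fold differently from the intact molecule, confirm the chosen hairpins on the native transcript.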